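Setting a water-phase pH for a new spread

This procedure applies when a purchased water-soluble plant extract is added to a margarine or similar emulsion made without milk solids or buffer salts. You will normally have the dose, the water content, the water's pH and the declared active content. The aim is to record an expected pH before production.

1. Look up acidulants, carriers and solution pH in the specification. Extracts may be acidified for stability, so calculating from the active compound can overestimate pH by two or more units.
2. Divide the dose by the water fraction, because the extract concentrates there.
3. For green tea powder with about 20% catechins, provisionally expect a pH just above 4 at 8 g/L, since its acids can overwhelm tap water's buffering.
4. Measure your lot at its aqueous concentration in process water, because that estimate rests on one product and others may lower pH much less.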